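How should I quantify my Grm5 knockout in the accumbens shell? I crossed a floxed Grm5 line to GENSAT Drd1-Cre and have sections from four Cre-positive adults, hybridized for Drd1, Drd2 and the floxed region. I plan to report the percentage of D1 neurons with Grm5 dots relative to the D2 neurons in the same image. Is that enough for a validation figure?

That ratio could hide a knockout in both populations. This driver can eliminate a floxed gene's mRNA from most shell D2 neurons too. The evidence is limited to one gene, so check yours.

Stain Cre-negative littermates and germline nulls alongside your mutants. The null matters because even a probe aimed at deleted exons can score roughly a fifth of null cells positive. Set thresholds on those references, score blind, and calculate retention from each cell type's positive fractions as (conditional − null) / (Cre-negative − null). Claim selectivity only if D1 retention approaches zero and D2 retention approaches 100%.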